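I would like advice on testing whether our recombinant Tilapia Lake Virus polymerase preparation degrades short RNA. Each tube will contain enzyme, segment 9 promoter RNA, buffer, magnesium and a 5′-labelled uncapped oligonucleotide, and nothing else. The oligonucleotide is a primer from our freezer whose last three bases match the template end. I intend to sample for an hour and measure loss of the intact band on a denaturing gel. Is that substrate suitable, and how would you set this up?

Your oligonucleotide is suitable. A third matching base matters when this polymerase has to extend an uncapped primer on this promoter. Extension is then weak with ATP and UTP and undetectable once CTP is included, at least in the unquantified gels of one primer pair. Your tubes contain no NTPs, and you are measuring breakdown, so there is no extension to lose. Run an ordinary degradation time course.

1. Check the labelled RNA on a gel first. It should be one clean band, because existing fragments would hide new ones.
2. Make one master mix of buffer, magnesium, promoter RNA and substrate, using RNase-free reagents, and divide it among the tubes.
3. Give the test tube your enzyme, and give a negative control the same volume of enzyme storage buffer. In a third tube, add enzyme together with EDTA in excess over the magnesium, to see whether any cutting needs metal ions.
4. Incubate at your usual assay temperature. Remove equal samples at 0, 5, 15, 30 and 60 minutes into formamide loading buffer containing EDTA.
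5. Heat the samples briefly and run them on a 20% urea gel beside an alkaline hydrolysis ladder of the same RNA. Stop before the smallest fragments run off.
6. Image without saturating the bands. For each lane, divide the intact band's signal by the total signal, and plot that fraction against time.
7. Repeat on another day with fresh dilutions.

If the intact fraction falls and shorter fragments build up with enzyme, while the buffer control stays steady, the preparation contains a nuclease activity. That alone won't tell you whether it belongs to the polymerase or to a contaminant. If the buffer control decays too, replace your reagents and repeat. Go ahead with the three-match oligonucleotide you already have.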